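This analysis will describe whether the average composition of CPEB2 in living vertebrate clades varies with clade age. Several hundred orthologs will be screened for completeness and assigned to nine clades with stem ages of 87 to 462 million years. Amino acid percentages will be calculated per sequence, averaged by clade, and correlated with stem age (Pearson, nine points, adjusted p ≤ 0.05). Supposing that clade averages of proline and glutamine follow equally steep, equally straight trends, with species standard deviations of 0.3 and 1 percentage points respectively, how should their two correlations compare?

The two correlations should be about the same, with similar p values. Pearson's r measures how closely the nine clade averages follow a straight line, and those averages follow equally steep, equally straight trends for both amino acids.

Averaging does hide glutamine's greater variation among species, which raises the question of whether its trend will look better than it deserves. That would matter if the aim were to predict an individual species' composition from clade age. Here the quantity being described is the clade average itself, so species variation enters only through the precision of each mean.

Several hundred sequences give roughly 40 per clade. Treating species as approximately independent, a typical standard error is then about 0.05 percentage points for proline and 0.16 for glutamine, with larger values in smaller clades. As a rough illustration, if the true means span 1.5 to 2 percentage points, this error would reduce a correlation of 0.90 to about 0.86 for glutamine and leave proline's almost unchanged. A much shallower trend would widen that gap. In either case, the extra noise tends to weaken the glutamine correlation, so it does not manufacture significance. The test also uses only nine points and gains no degrees of freedom from the hundreds of underlying sequences.

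Both results will therefore be read in the same way. With seven degrees of freedom, the magnitude of r must exceed about 0.67 before adjustment, and a higher value afterward. A correlation that passes will be reported as a linear association between clade age and average composition in living vertebrates, together with its slope in percentage points per 100 million years. Species standard deviations will be shown on the plots, so readers can see that glutamine varies more within clades while its averages track age about as closely as proline's.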